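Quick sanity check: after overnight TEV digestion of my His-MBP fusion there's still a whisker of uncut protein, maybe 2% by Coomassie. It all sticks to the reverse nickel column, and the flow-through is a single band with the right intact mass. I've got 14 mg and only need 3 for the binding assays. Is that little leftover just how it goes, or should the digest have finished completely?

That's just how it goes, and about 98% cleavage is a very good TEV digest. A little fusion often survives, usually because the site is poorly accessible in a small misfolded or aggregated fraction, or simply because the last of the substrate is cut slowly.

The reverse nickel column has done its job by removing it, and a single band with the right intact mass tells you that you have the intended product. With 14 mg in hand and only 3 needed, I wouldn't redigest or change anything for the next prep.

Go ahead and exchange it into your binding buffer, matching that closely to the partner's buffer if you're doing ITC or SPR. Give it a ten minute spin at top speed in a cold microfuge, then measure the concentration. Keep what you need for the next few days on ice, and snap-freeze the rest in single-use aliquots for storage at minus 80 °C. If you haven't frozen this protein before, thaw one small test aliquot and check that it stays soluble and still binds before committing the whole batch.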